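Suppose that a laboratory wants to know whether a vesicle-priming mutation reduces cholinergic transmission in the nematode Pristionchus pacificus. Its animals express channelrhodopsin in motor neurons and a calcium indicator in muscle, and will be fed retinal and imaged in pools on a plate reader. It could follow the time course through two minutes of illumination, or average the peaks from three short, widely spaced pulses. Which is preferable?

Averaging improves precision, but the quantity averaged is the height of a response well removed from the defect. Wherever a reduced input can still bring such a response to its normal size, the loss will be underestimated however often it is measured. Mice offer an example: they can behave normally when many neurons in a relevant brain region have lost a receptor, possibly because the others carry the task.

The calcium peak is this experiment's behavioural test, and release is what may be missing beneath it. Three normal peaks could thus persuade the laboratory that an important gene is dispensable.

In C. elegans, priming mutants with almost no evoked current can reach normal peaks, probably because their muscle is unusually excitable. Their defect emerges as earlier fatigue under continuous stimulation. That favours the time course, although the pattern must be checked in Pristionchus.

Record a baseline and 120 seconds of illumination in at least three independent replicates. Subtract the light offset, divide each trace by its peak, and choose a late window in a pilot, starting with 90–120 seconds. Verify that a strain with a confirmed priming or loading defect scores lower there, then judge the new mutant by its normalised decline.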